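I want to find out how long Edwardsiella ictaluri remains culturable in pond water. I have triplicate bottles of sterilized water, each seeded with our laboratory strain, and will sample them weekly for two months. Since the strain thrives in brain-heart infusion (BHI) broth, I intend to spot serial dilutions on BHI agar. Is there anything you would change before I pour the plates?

Yes, supplement all the agar with bovine liver catalase at 100 U/mL, adding it freshly dissolved and filter-sterilized after cooling to 45–50 °C. Otherwise this species may grow only as crowded patches, and survivors could be missed. Peroxide in the medium is the suspected reason, and catalase brings back individual colonies. Should you later need selective plates, include the enzyme and compare recovery with nonselective catalase agar, because unsupplemented BHI is an unreliable benchmark. The effect is known from just one strain, so try yours on both plain and supplemented plates first.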